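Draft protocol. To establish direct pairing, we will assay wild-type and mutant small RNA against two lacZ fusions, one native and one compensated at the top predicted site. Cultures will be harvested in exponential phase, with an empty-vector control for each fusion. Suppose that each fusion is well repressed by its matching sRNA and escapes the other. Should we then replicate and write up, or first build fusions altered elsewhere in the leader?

Comments. Shifts in basal expression are covered by the separate empty-vector controls. A subtler issue is trusting a mutation to be selective, since shared parts can fail in several jobs at once. A yeast origin recognition complex mutant meant to block only ATP hydrolysis, for instance, also weakens DNA binding in stringent buffers.

Likewise, one sRNA mutation can break two duplexes, so a failed rescue calls for finding other sites and compensating them singly and together. Your supposed result, however, is a clean switch, which establishes pairing without further constructs.

1. Repeat the existing panel with independent cultures.
2. Divide empty-vector activity by activity with sRNA for each fusion.
3. Report the switch as evidence of direct pairing.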